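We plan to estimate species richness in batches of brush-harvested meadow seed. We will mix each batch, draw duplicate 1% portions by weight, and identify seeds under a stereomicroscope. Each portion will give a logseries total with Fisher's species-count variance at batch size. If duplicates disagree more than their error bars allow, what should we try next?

Your bars are calculated for the whole, while your evidence comes from a sliver. Scaling up magnifies sampling error, so bars that overlook this make ordinary scatter resemble faulty technique. You might waste weeks remixing sound batches.

Fisher's variance plateaus near α ln 2, whatever portion you sort. In 1% area surveys, the real standard error is three to five times larger, and I suspect something similar in seed.

Recompute before changing the benchwork. From s species among n seeds, solve s = α ln(1 + n/α). Put N = 100n, S = α ln(1 + N/α), U = S − s, x = n/(n + α) and X = N/(N + α). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Test the logseries fit and report S ± 1.96√Var(S) for the batch, but because duplicates share part of that error, compare them with each other using the smaller standard error √(α ln 2) × (S/α − X)/(s/α − x) for each. If the variance was the trouble, they should now be compatible. Investigate mixing only if they still aren't.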